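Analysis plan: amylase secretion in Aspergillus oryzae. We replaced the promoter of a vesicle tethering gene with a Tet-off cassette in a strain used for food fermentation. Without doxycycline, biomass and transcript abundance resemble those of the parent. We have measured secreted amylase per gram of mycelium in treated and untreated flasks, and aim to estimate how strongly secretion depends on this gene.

Estimation will wait for a run that also includes the parent and the Tet-off strain complemented with the gene under its own promoter, all with and without doxycycline. Promoter replacement alone may reduce secretion while sparing biomass and transcript abundance, so the existing flasks could understate the dependence.

We will report untreated secretion over parental secretion, treated over untreated, and their product as the total effect, corrected for any drug response in the parent. An untreated shortfall that complementation repairs will be attributed to the gene, even if doxycycline changes little.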